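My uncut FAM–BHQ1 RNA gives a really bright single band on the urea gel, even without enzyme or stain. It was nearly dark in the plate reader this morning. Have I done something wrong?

No, intact substrate can look just like that. In solution, BHQ1 quenches the nearby FAM, so very little light escapes. Most of that quenching can disappear on a urea gel, probably because BHQ1 is chemically altered during the run, so uncut RNA can be more than half as bright as the same amount of product. The gel also concentrates the sample into a thin band, and FAM fluoresces well at the pH of TBE, so you don't need a stain.

A single band together with a low plate reading is good evidence that the RNA is intact and the quencher works. Go ahead with your assay, running an uncut lane and a fully digested lane to mark the substrate and product positions. Around 0.5 to 1 pmol per lane is usually plenty, and you can lower the detector gain if pixels saturate.

When you quantify, don't apply the plate reader's quenching factor to the gel, or you will underestimate cleavage. Compare equal amounts of uncut and fully cut RNA on the same gel, and divide the cut signal by the uncut signal. Multiply your uncut bands by that factor before calculating the fraction cleaved.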